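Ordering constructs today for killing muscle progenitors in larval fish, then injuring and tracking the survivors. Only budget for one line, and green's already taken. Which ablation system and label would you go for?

I'd order NTR 2.0 with mCherry, as a Tol2 construct with the two linked by P2A and driven by pax7a regulatory sequence, ideally a validated BAC. NTR 2.0 needs far less metronidazole than the original enzyme, whose usual 10 mM dose can make larvae sick and confound regeneration. mCherry separates well from green and marks any expressing cells that survive.

- Make the mCherry nuclear with an H2B fusion if counting and tracking matter most. Choose a membrane tag if you care more about shape and migration.
- Start by testing 0.1, 0.5 and 1 mM metronidazole for 24 hours, then wash out before injury. Include vehicle-treated carriers and drug-treated non-carriers.
- Screen several founders and keep a bright, single-insertion line, because patchy expression creates false survivors.
- Expect pax7a to label some neural and pigment cells too, which may also be ablated.

If you already have a suitable Gal4 driver, a UAS version is easier to build, though prone to silencing. Laser ablation is better for removing just a few cells in one somite.

Before ordering, check that the driver covers the progenitors you want, since pax7a and pax7b populations overlap only partly. When tracking, score intact nuclei and confirm with Pax7 staining, as macrophages carrying red debris can pass for survivors. Injured fibres can also turn red within hours and then fade, probably by taking up mCherry from killed cells. Image before and after wounding, and count only new, lasting fibre label, from about one to two days, as possible repair by survivors.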